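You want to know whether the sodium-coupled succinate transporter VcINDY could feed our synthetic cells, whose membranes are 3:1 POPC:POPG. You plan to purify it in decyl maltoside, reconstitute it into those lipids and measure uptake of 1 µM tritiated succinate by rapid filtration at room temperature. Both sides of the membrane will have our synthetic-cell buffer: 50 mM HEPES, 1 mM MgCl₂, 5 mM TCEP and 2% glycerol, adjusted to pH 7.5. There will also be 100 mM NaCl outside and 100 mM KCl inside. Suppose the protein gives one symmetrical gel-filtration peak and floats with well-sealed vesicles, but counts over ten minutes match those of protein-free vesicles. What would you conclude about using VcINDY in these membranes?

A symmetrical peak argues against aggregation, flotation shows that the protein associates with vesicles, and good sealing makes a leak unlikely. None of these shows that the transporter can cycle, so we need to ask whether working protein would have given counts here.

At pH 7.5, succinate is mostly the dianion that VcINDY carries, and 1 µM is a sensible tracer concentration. With so little substrate, though, could anything abundant in the buffer take its place? HEPES and glycerol lack the pair of carboxylates that VcINDY recognises, and 1 mM magnesium will tie up little succinate. TCEP has three carboxylates on flexible arms. It is bulkier than succinate, but two arms might reach the site while the third points into solvent.

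It would not have to fit well. At 5 mM it outnumbers succinate five thousand to one, so binding a few hundred times more weakly could still block most uptake. The protein would remain folded and inserted, and would pass both of your quality checks. That makes inhibition a real risk, although the structure alone cannot tell me whether TCEP binds or how tightly. Only taking it out will show that.

I would conclude that this result does not rule out VcINDY in your membranes, and that TCEP is the most likely cause. Reconstitute into the same lipids with no TCEP on either side, and add 5 mM back to one portion at matched pH and sodium. If uptake appears only without it, keep the membranes and change the reductant, for example to β-mercaptoethanol. I am sure rejection would be premature, and moderately confident that this will restore transport.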